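Dear student,

A test with a closing date measures speed as well as ability. Morpholinos, molecules that redirect RNA splicing, work in days in a layer of cells but can need weeks in cultured retinal tissue. Judge them on the shorter schedule and you discard ones that work.

Similarly, some mouse marrow progenitors supply plenty of immune cells within a week, while others need more than two, probably having more stages to cross. The usual harvest writes off the second group. Both verdicts simply come too early. Now to your proposal.

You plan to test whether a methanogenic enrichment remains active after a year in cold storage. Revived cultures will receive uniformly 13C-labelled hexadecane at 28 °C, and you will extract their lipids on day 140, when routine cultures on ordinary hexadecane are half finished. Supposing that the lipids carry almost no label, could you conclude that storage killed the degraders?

Your deadline belongs to cultures in familiar conditions, and anything slower will look incapable. Routine cultures correspond to the early progenitors and your revived ones to the late, so you might discard a living stock.

Storage may itself lengthen the lag, but you also have a second difference. Methanogenic cultures can degrade uniformly labelled hexadecane many weeks behind unlabelled hexadecane, despite the small ordinary isotope effect. The reason is unknown, and you could easily blame the cold for it.

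Give both stored and unstored cultures each form of hexadecane, and follow methane against substrate-free controls. Allow about 280 days for labelled bottles, and longer if storage adds a lag. Extract lipids as each treatment reaches half conversion, and judge storage only between bottles fed the same form.

With best wishes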